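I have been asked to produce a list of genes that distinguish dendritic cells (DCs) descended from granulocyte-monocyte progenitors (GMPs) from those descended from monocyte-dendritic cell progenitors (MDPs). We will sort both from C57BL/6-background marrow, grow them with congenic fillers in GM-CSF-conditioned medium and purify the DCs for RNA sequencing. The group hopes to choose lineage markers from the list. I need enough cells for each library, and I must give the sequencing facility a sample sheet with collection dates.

I have to settle cell supply first. In this system, MDP-derived DCs peak within a week and GMP-derived DCs peak after the second week. Collecting everything on day 7 would leave me with few GMP-derived cells, even from healthy wells. The GMPs need about three weeks, with half the medium renewed every three to four days, and day 21 will serve as their harvest.

It is tempting to sequence just day 7 MDP progeny and day 21 GMP progeny. That would mix up ancestry with culture age. By day 21, DCs from the two sources have nearly the same transcriptome, so many of my supposed lineage markers could simply mark older cultures.

CD32b illustrates the risk. Early MDP-derived DCs mostly lack it and late GMP-derived DCs mostly carry it, but late MDP-derived DCs appear to carry it as well. I will therefore sort by congenic marker.

The sample sheet will list MDP-derived DCs on days 7 and 21 and GMP-derived DCs on day 21. I will draw the lineage comparison from the two day 21 groups.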